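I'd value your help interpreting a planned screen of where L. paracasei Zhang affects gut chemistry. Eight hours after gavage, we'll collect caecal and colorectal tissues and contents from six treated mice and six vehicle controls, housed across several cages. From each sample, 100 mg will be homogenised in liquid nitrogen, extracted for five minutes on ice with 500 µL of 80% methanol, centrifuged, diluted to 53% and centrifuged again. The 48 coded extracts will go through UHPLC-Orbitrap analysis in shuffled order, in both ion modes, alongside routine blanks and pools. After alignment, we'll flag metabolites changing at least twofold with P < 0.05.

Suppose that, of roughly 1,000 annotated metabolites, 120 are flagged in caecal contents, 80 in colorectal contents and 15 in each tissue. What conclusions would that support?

The shuffled injection order matters here. Retention and sensitivity can drift over 48 extracts, but to create twofold differences, drift would need to be large and coincide with treatment. Shuffling spreads it across both groups, alignment handles retention shifts, and the pools would reveal a serious trend. Ordinary drift would add a little scatter without producing this pattern.

Your counts would support a response mainly in the gut contents at eight hours, with the most changes detected in the caecum. Testing 1,000 metabolites at P < 0.05 gives roughly 50 chance hits per sample type if nothing changes, and fewer after the twofold filter. The 120 caecal hits and, less strongly, the 80 colorectal hits exceed that, whereas 15 per tissue could be largely chance. Smaller tissue effects remain possible with six mice per group.

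I would prioritise caecal contents, rank candidates by false discovery rate and agreement between the two luminal sites, and confirm identities with standards. The changed compounds could come from the probiotic, resident microbes or the host.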